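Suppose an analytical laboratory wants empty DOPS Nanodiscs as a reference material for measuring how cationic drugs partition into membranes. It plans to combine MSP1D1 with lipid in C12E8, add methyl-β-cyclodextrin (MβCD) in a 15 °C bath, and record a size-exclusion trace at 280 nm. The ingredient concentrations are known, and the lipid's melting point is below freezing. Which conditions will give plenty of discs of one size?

Absorbance at 280 nm tracks scaffold, and elution volume tracks particle size. For a fixed input, plentiful, uniform discs therefore give a tall, narrow peak.

If fluidity were sufficient, that peak would be equally good anywhere above the melting point. Yet with these ingredients, cooler assembly makes it lower, broader and earlier. Temperature must therefore be chosen separately from the melting point.

Set the bath to 30 °C. Warm the mixture for 5 minutes, stir in MβCD at a 1:1 molar ratio to C12E8, and incubate for 10 minutes at 100 µl or 15 minutes at 1 ml.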